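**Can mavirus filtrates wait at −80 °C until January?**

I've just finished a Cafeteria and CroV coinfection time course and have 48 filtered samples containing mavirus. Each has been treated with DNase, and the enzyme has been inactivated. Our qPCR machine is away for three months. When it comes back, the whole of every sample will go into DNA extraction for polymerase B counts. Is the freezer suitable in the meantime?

**Best answer:** Yes, freeze them. Freezing is a concern when mavirus must infect cells afterwards, because free particles reportedly lose infectivity. That is why living stocks are archived as integrated copies in frozen host clones. Your samples are all going into DNA extraction, so only the genomes need to survive, and DNA keeps well at −80 °C. The DNase step, which needs intact capsids, is already done. Use tightly sealed, low-binding tubes, thaw each once, and extract them all the same way before running your usual qPCR.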